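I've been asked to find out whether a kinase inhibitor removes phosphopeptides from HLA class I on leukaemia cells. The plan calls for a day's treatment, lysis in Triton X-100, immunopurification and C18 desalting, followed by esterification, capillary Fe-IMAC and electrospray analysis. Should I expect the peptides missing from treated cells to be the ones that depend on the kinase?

What bothers me is that I'd be interpreting absences in a sample that still carries material from its preparation. When such material hinders detection, weak positives turn negative while the instrument performs perfectly on clean standards. Cat faecal DNA does this: inhibitors survive extraction and hide parasites from PCR, and washing the faeces with solvent first reduces the interference.

My counterparts to those inhibitors are Triton and stray polymers, which can come through C18 and probably suppress ionisation. If the treated preparation happened to be dirtier, I'd credit the drug with removing peptides that were still there. C18 can also lose hydrophilic peptides from both groups, so I'd expect some real responders never to appear.

I'll clean both groups on hydrophilic interaction (HILIC) tips, loading in 90% acetonitrile with 20 mM ammonium formate, pH 3, and eluting in 50% acetonitrile/0.2% acetic acid. Its advantage rests on sparse evidence from total peptides, so I'll spike phosphopeptide standards beforehand, and trust absences only if recovery is comparable. Co-purified DNA can plug the capillary, so I'll lyse with 100 U/mL Benzonase and 2 mM MgCl₂. I'll esterify twice for 15 minutes, since longer reactions increase side products.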